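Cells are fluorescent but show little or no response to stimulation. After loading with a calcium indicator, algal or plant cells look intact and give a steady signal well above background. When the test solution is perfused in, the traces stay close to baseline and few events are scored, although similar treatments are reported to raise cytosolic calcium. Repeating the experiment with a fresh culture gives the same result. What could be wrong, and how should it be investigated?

The likeliest problem is that the dye is not reporting cytosolic calcium. In plants and algae, AM esters often end up in vacuoles or are cleaved in the wall, giving a bright but unresponsive signal.

The quickest test is a strong positive control through the same perfusion line, such as ice-cold buffer or 150 to 200 mM NaCl with 1 mM CaCl₂. A clear response points to the stimulus, strain or conditions, while a flat trace usually points to the indicator or delivery. Work through these causes in order:

- The signal may come from the wrong place. Image unloaded cells at identical settings to exclude autofluorescence, and look for vacuolar, punctate or wall staining. Try shorter, cooler loading, or introduce a 10 kDa dextran indicator by biolistics or microinjection.
- The stimulus may be too slow or weak. Perfuse fluorescein and aim for exchange at the cells within a few seconds, since they adapt to gradual changes. Then test two and four times the dose.
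- External calcium may be too low for influx. Include 0.3 to 1 mM in both solutions, or about 10 mM for marine species.
- The cells may be stressed or overloaded. Injury raises resting calcium, and excess dye buffers transients. Halve the loading, allow at least two hours after injection or bombardment, and check streaming or motility.
- The recording may miss events. Acquire at five to ten frames per second with low illumination and no saturated pixels. Inspect individual traces before applying a threshold, because averaging hides unsynchronised spikes. Oregon Green/Texas Red ratios in Chlamydomonas need a threshold near 3%, checked against unstimulated traces.
- The strain may not suit the stimulus. Wall-deficient Chlamydomonas can respond to salt yet ignore hypo-osmotic shock, while walled cells respond to nearly pure water but often fail the salt control. The cause is uncertain, so run both side by side.

Use a fresh dish for each treatment, as prior stimulation can desensitise cells. Finish with 10 µM ionomycin and 10 mM calcium, remembering that ionophores can work poorly in walled cells and acidic media.

If loading remains unreliable and the species is transformable, move to a cytosolic GCaMP or R-GECO1, or to aequorin for population measurements.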